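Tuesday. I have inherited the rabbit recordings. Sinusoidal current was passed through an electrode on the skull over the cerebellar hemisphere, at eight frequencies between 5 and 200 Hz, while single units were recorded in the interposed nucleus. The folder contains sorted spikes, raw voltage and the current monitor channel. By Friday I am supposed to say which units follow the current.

These neurons pool Purkinje cells from folded cortex, so their inputs may prefer opposite half-cycles. Two equal spike clusters 180° apart would cancel in the ordinary phase-locking value, and I would discard a tightly locked unit.

For each unit and frequency, I'll take the N spike phases θ and calculate both |mean(exp(iθ))| and |mean(exp(2iθ))|, since doubling brings opposite clusters together. The larger decides responsiveness, against a conservative 4.2/√N. I don't know how often rabbit units split this way, so I'll look at every phase histogram and check that artifact isn't hiding spikes at both current extremes.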